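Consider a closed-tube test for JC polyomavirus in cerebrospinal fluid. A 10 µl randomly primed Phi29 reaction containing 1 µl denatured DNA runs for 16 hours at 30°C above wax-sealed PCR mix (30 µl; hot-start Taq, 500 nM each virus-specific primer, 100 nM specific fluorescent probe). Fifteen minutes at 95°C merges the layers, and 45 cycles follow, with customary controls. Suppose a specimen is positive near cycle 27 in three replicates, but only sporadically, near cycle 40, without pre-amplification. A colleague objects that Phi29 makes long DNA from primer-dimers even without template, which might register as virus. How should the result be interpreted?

Phi29 polymerase extends random primers and displaces strands as it goes, copying whatever DNA is present many times over. With little or no template, it can indeed build long DNA from the primers themselves. That product would register with a general DNA-binding dye, but here fluorescence requires both viral primers to amplify a segment that also binds the viral probe. Primer-derived DNA is exceedingly unlikely to contain all three sites in the right order and spacing, let alone in three replicates. The no-template control taken through both stages makes the same background and should remain flat.

Sporadic signals near cycle 40 are what a target present at around one or a few copies per reaction produces. A shift of about 13 cycles corresponds roughly to several thousandfold enrichment, which is reasonable for 16 hours with Phi29.

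With the controls behaving, the specimen is positive for JC polyomavirus DNA at a low level, made reliably detectable by pre-amplification. Cycle 27 reflects the enriched material and should not be read directly as the original viral load.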